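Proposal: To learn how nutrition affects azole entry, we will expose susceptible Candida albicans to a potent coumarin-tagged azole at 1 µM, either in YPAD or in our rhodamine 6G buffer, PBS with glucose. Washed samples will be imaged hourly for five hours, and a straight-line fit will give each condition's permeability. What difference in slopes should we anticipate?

Review: This design treats a pharmacologically active label as a passive tracer that works in any medium. Retained signal, however, can depend on what cells are doing, and an active label can alter the barrier being measured. A slope then mixes entry with retention and injury.

I expect no visible labelling in buffer over the first two hours, against clear labelling in YPAD that steepens after about 150 minutes. Your fits would suggest that unfed cells are impermeable, and would overstate the initial rate in fed ones.

The conditions that load rhodamine don't visibly load this azole, probably because accumulation requires growth, although low-level entry may still occur. The late rise is probably the drug permeabilizing membranes. Please report the buffer arm only as visible accumulation, and use a radiotracer if entry itself is the question. For YPAD, pregrow a 1:50 dilution for two hours at 30 °C, sample every 30 minutes, and run a less potent enantiomer in parallel. Fit only the interval before their curves diverge, and call the result an accumulation rate.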